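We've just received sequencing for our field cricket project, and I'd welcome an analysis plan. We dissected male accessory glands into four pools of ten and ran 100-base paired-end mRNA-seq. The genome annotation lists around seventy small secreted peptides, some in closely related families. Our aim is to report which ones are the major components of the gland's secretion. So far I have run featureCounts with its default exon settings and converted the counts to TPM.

The most important change is to recount over coding sequence (CDS) alone. Exon counts include untranslated regions, and some small peptide genes collect most of their reads in a long 3′ UTR while the CDS stays shallow. Your table could then present a trace component as a major one.

First, check the candidates' start codons, stop codons and splice junctions against spliced alignments. Treat inseparable family members as one group and weight multimapping reads fractionally.

Second, obtain mean CDS depth, which is aligned bases within the CDS over its length, without double-counting overlapping mates. Express it in parts per million of the summed depth of all coding genes, and order candidates by their average across pools.

Third, look at the read profile of every prospective major component and every gene whose position changes greatly. Require coverage over the mature peptide, and demote genes whose standing rested on UTR reads.

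Describe the result as a prediction. Evidence for the correction is limited, and RNA cannot reveal processing or peptide lifetime, so compare with mass spectrometry of the secretion if possible.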